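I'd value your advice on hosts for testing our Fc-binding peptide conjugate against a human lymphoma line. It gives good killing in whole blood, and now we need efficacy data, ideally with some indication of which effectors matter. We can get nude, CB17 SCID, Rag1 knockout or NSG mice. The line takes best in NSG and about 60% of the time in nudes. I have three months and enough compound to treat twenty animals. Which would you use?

I'd use CB17 SCID mice supplemented with human IgG, assuming your conjugate works by recruiting circulating antibody. They retain NK cells, macrophages and complement, and generally accept lymphomas better than nudes. Whole blood supplied the IgG for you, but SCID, Rag1 and NSG mice have essentially none, and many Fc-binding peptides bind mouse IgG poorly.

Spend the first month checking take in five or six untreated mice, using 5 to 10 million cells subcutaneously in Matrigel. Start with about 10 mg of pooled human IgG i.p. twice weekly, check trough levels, and confirm that this concentration supports killing with mouse effectors.

Randomise at about 100 mm³ and divide your twenty treated animals as follows:

- Eight receive conjugate plus IgG to establish efficacy.
- Four receive conjugate alone to test antibody dependence.
- Eight receive both plus anti-asialo GM1 to test the NK contribution. Use clodronate liposomes or cobra venom factor instead if your in vitro work points to phagocytes or complement.

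Add IgG-only and IgG-plus-depletion controls, which cost no compound, and screen out leaky SCIDs by serum immunoglobulin.

Rag1 knockouts with IgG are a reasonable substitute. Nudes are attractive only if your peptide binds their own IgG and you implant extra mice. Keep NSG as the fallback for poor take, because absent NK cells and C5 could make a good compound look inactive.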